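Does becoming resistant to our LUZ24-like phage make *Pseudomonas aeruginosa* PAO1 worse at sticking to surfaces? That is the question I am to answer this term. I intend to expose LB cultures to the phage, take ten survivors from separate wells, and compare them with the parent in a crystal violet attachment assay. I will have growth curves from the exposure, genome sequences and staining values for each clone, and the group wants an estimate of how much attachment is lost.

The attachment figures will mean little unless my ten clones really are resistant. Some LUZ24-like phages multiply on PAO1 in LB but kill too weakly to select mutants. I could pick sensitive survivors, find that they attach normally, and wrongly conclude that resistance is free. In acetate minimal medium, those phages clear PAO1 and select mutants lacking their receptor, Psl. Psl also helps cells attach, so missing these mutants could change my whole answer.

The evidence covers two closely related phages in one PAO1 background, and labs get different results, so I need to see what ours does.

1. I'll compare LB with MOPS minimal medium containing 20 mM acetate, calcium chloride and ferrous chloride. Triplicate cultures will start at 10⁵ CFU/mL, with and without one phage per cell, and I'll read OD600 hourly for 24 hours at 37°C.
2. I'll look for infected cultures that lyse or stay clear while the controls grow. Later regrowth is acceptable. The curves won't tell me why the media differ or what the survivors are.
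3. I'll grow the parent to OD600 0.5 in the medium that supports killing, mix about 10⁵ cells with 10⁸ PFU per 200 µL well, seal, and shake at 37°C for 36–48 hours.
4. I'll streak survivors from independent wells three times and confirm resistance, expecting turbid plaques on the parent. Keeping one medium throughout is workable, though not proven better than switching.
5. I'll sequence clones and parent, then confirm receptor loss by adsorption and complementation.
6. I'll measure attachment under identical conditions for all strains, dividing each clone's blank-corrected staining by the parent's. Receptor mutants and other resistant clones will be reported separately.

Selecting in a *wzy* mutant is no shortcut, because that can yield only clones with intact Psl genes. I'll keep LB if it clears the parent and gives confirmed receptor mutants. Otherwise I'll use acetate if it clears, and move to other conditions if it doesn't.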